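Inducing iron-deficiency chlorosis in hydroponic Arabidopsis

Iron-starved hydroponic Arabidopsis stays greener when more plants share the solution. Crowding plants to exhaust trace iron therefore weakens chlorosis. For strong yellowing, use few plants per volume, keep manganese and zinc at full strength, and keep sulphate sufficient.

Manganese and zinc accumulation causes part of the yellowing. Diluting both to between half and a tenth of normal progressively relieves it, although diluting either alone does not visibly help. They may enter through IRT1 and, for manganese, NRAMP1, transporters induced by iron starvation, but that route has not been shown to cause the chlorosis. Sulphur starvation also reduces yellowing in Arabidopsis, though not consistently in other species.

The leaves of crowded plants contain less manganese and zinc, but this has not been shown to be why they stay greener. Shading, slower growth or pooled root secretions could be responsible, so lower the density rather than adding metals to crowded containers.

A workable method is to grow plants for three weeks in Hoagland solution with 25 µM Fe(III)-EDTA, at 23°C with eight-hour days at 200 µmol/m²/s, then omit only iron for ten days. One plant per 100 ml gives clear symptoms. Match volume per plant and the solution renewal schedule across treatments and genotypes, and replicate by adding containers.

To measure chlorosis, take five discs, 0.35 cm across, from the youngest leaves and shake them in 1 ml of pure acetone in darkness. Total chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8, where A is absorbance at that wavelength in nanometres. Multiply by extract volume and divide by total disc area to get µg/cm².

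These effects hold for young leaves of hydroponic Col-0 under short days. Whether they extend to other accessions, long days or seedlings on agar is not established.

To choose a density, compare chlorophyll after ten iron-free days at your usual density and one plant per 400 ml, alongside iron-supplied controls. If both stay green, check iron carry-over, manganese, zinc and sulphate. If both yellow clearly, keep your density. Otherwise, adopt the lower density if it is yellower. Without this check, allow 100–400 ml per plant.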